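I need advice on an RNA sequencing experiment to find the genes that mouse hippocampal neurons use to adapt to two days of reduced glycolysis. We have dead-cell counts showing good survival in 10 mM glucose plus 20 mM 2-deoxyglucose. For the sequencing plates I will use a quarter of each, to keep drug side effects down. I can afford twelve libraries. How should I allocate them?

Use six independent preparations, each split between 10/20 mM and a control with mannitol replacing the inhibitor. Quartering both sugars could fill your gene list with responses to dying. Although the ratio is unchanged, neuronal death tends to climb as glucose drops, and tolerating 2.5 mM glucose alone would not establish safety. The threshold is poorly known, so if you need 2.5/5, first compare it with 5/10 and 10/20 at 48 hours, counting dead nuclei against glucose-matched mannitol controls. Sequence only a condition that lowers NADH/NAD+ without adding deaths.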